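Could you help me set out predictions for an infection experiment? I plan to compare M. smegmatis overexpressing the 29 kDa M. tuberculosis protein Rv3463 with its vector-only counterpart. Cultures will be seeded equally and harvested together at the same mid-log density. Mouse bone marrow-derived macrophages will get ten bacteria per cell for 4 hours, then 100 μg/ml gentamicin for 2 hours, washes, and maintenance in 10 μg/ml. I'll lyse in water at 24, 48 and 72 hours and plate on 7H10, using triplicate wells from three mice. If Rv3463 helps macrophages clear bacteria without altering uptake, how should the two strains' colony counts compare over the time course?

Your predictions need to start from how M. smegmatis behaves. A three-day macrophage assay suits M. tuberculosis because it persists and multiplies, whereas M. smegmatis is usually cleared progressively, sometimes after brief early growth. The risk is that both strains become uncountable. As a rough estimate, though, 100,000 macrophages at your dose would take up tens of thousands of bacteria or more. Even a hundredfold decline leaves hundreds per well, so plating undiluted lysate at late times should preserve the comparison.

Gentamicin protection also relies on the drug staying outside cells, which is most nearly true in short assays. Over days, some enters by pinocytosis and may contribute to killing. However, you limit the high dose to two hours and then reduce it tenfold, and both strains receive the same exposure. To mislead you, it would need to nearly sterilize both or affect one preferentially, and nothing given suggests that Rv3463 changes susceptibility.

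Finally, colony counting assumes well-dispersed survivors. Mycobacteria tolerate water lysis well but clump more than enteric bacteria, so disperse the inocula and lysates thoroughly. A false difference would require substantially different clumping between strains, which there is no particular reason to expect in these matched cultures.

If your hypothesis holds, the strains should start with equal intracellular loads, and the Rv3463 strain should then give fewer colonies than the vector control. Expect both to decline overall, with a modest gap at 24 hours and a larger fold difference at 48 and probably 72 hours, unless counts approach the detection limit. The hypothesis does not specify the size of that gap. An extra plating immediately after the gentamicin pulse would confirm equal starting loads and let you express each result as percentage survival.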